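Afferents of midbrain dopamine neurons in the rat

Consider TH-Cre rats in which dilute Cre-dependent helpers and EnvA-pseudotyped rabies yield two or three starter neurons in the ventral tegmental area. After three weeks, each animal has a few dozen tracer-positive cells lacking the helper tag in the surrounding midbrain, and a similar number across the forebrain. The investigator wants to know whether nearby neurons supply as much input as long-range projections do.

The nearby cells lie within the helper injection, whereas the forebrain cells do not. Trace Cre-independent TVA expression admits rabies without a visible tag, even with split-ATG constructs, so direct infection could explain much of this small local count. Inject several Cre-negative rats identically, wait the same three weeks, and verify that their forebrains are unlabelled. Subtract their mean midbrain count from the experimental midbrain mean, then divide by the unaltered forebrain mean. Repeat for each rat using the largest control count, and accept only conclusions that withstand this harsher subtraction.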